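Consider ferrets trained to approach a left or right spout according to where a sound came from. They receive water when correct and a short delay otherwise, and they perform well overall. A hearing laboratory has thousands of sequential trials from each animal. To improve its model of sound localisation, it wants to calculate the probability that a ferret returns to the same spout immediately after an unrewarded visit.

Averaging over every error is customary, but it mixes listening with spells of fixed-side responding. If those spells contribute a fraction f of errors, then

P(repeat | error) = f·r_disengaged + (1 − f)·r_engaged,

where each r is a repetition probability. As r_disengaged approaches one, the total can exceed one half even when listening ferrets prefer switching. Spells persist, so positive error weights barely decay with lag. Longer error streaks raise f, so repetition rises.

Hence, infer states first with a hidden Markov mixture of logistic choice models, and estimate repetition within each. Check for selection-induced switching using history-free, state-switching simulations.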